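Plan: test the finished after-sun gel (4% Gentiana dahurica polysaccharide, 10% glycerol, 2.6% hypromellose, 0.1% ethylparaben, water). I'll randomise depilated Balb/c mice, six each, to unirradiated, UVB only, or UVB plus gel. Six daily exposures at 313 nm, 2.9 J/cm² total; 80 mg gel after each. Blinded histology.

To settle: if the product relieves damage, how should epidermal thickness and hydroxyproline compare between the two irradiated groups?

Expected result: if the product works, the UVB plus gel group should have a thinner epidermis and higher skin hydroxyproline than the UVB-only group. Both measures should move towards the unirradiated values, though they need not reach them.

Thickness: repeated UVB causes inflammation and keratinocyte proliferation, so the epidermis thickens over the six days. Less damage should mean less of this hyperplasia on the blinded sections.

Hydroxyproline: this is a measure of collagen content. UVB induces matrix metalloproteinases and suppresses collagen synthesis, so hydroxyproline tends to fall, and an effective gel should limit the loss. Dermal collagen turns over slowly, so I expect a smaller proportional difference here than in thickness. The unirradiated mice will show how much loss there was to prevent.

Could the base be responsible for the benefit? Glycerol at 10% in a hypromellose film could well help by hydrating the skin and supporting barrier repair. That would matter if I were claiming an effect of the polysaccharide itself. My question is whether the finished gel relieves damage, and the base is part of that gel, so anything it contributes is a real effect of the product. UVB only is the right comparator, and the three groups stand as planned.

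Interpretation: a thinner epidermis with better-preserved hydroxyproline in the treated mice would support the conclusion that this formulation, applied after exposure, reduces UVB skin damage.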